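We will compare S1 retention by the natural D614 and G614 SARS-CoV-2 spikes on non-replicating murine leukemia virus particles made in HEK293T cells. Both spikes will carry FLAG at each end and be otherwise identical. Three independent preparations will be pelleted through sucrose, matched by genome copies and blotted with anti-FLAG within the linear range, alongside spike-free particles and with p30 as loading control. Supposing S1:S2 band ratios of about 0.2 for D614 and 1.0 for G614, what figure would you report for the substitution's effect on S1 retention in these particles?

I start from what anti-FLAG blotting was built for: small tagged proteins whose epitope is equally accessible and whose signal tracks copy number. Here the two tags have different histories. The S1 tag passes through the secretory pathway, where it can be modified, and sits on a heavily glycosylated fragment that may transfer differently from S2. A band ratio of 1.0 therefore needn't mean complete retention. However, both variants share that detection bias, so it cancels when I divide one ratio by the other.

Could the tags themselves create the difference? They might change folding or incorporation, but normalising to S2 allows for incorporation. To manufacture a fivefold effect, identical tags would have to destabilise one variant far more than the other. They lie at the termini, away from residue 614 and the S1–S2 contacts it influences, so I think that unlikely. The question also concerns these tagged particles specifically.

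I would report about fivefold greater S1 retention per S2 for G614 than for D614 (1.0/0.2), equivalent to roughly 80% less for D614. I would give the interval from the three preparations and describe this as relative retention on pelleted, FLAG-tagged particles.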